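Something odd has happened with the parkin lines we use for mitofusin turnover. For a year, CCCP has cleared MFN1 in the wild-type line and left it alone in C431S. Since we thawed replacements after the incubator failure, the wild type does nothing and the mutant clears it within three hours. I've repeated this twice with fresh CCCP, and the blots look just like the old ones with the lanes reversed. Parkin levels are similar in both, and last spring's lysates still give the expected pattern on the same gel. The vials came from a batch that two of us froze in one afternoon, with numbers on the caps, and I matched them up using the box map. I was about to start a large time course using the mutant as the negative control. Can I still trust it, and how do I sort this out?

The two lines have almost certainly been swapped, either at freezing or on the box map. A clean reversal is hard to explain any other way, and your old lysates show that the detection is fine. Don't use either culture for the time course until you have genotyped it.

Extract genomic DNA from both, amplify across codon 431 and send the products for Sanger sequencing, which takes two or three days. Use one vector primer, or primers in different exons, so you read the transgene rather than endogenous parkin. Include the original plasmids as references. I expect your supposed mutant to read cysteine and your supposed wild type to read serine.

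If so, relabel them, record the correction and go ahead, with a three-hour CCCP check in the first run. Mixed peaks would indicate a mixed culture. In that case, or if the sequences match the current labels, return to an earlier freeze or remake the lines from verified plasmids.

Treat the rest of that batch as unverified, since you don't yet know whether two vials or whole rows are affected. Tell whoever froze them with you, and review any data collected since the thaw. Then bank fresh stocks from the confirmed cultures, with the construct, date and initials on the side of each vial.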